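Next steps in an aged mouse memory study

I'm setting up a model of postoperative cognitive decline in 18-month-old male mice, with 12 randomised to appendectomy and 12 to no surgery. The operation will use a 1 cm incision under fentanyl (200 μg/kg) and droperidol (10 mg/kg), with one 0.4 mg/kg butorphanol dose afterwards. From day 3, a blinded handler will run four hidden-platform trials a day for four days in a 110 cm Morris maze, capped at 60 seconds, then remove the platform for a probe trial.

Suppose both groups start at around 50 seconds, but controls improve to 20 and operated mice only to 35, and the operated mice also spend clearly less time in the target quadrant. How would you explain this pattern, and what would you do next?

My first thought is whether old mice with a healing abdominal wound simply swim more slowly. To turn 20 seconds into 35 along the same route, they would have to swim a little over 40% slower, which would be a conspicuous disability six days after a small incision. The matching starting latencies argue somewhat against that, although 50 seconds is close enough to the cap to hide a difference. The probe trial is more telling, because a slow mouse that remembers the location should still concentrate its search in the correct quadrant. Slowness could delay its first arrival by a few seconds, but would hardly produce a clear loss of preference. Soreness should also be easing as the gap between the groups widens.

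I'd next consider the drugs, since only the operated mice receive them. Fentanyl, droperidol and butorphanol act over hours, so continuing sedation on days 3 to 6 is unlikely, even in aged animals. A lasting effect of the anaesthetic episode, for example through respiratory depression or cooling, is harder to exclude. That would still be a postoperative cognitive deficit, but it limits how much I could attribute to the surgical injury itself.

I would therefore explain the pattern as impaired spatial learning and memory following surgery under anaesthesia, which is what the model is meant to produce. Because the operated mice learned less well, the probe result doesn't establish a separate defect in retention. I'd extract path length, swim speed and wall-hugging from the existing tracks, expecting longer, less directed paths at similar speeds. In the next cohort I'd add a group given the same three drugs without surgery, and collect hippocampus at about days 1, 3 and 7 for IL-1β, IL-6 and microglial activation. If inflammation accompanies the deficit, I'd then test whether blocking it preserves learning.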